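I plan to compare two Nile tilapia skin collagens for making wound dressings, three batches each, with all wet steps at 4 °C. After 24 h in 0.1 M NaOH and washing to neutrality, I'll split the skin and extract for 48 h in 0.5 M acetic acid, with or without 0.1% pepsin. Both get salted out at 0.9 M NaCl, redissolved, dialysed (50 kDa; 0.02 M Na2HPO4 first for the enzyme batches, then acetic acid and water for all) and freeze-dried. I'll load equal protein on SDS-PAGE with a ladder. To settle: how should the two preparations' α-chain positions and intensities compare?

The α chains should run at nearly the same positions in both preparations, with α1 at roughly 120–140 kDa apparent mass, α2 just below it, and an α1:α2 intensity ratio near 2:1. In the pepsin lanes they may run slightly faster and will probably be somewhat stronger, with weaker β dimers and γ trimers above them.

Could 48 h with pepsin cut the helix itself and leave me with fragments? That would require the helix to unfold, since folded collagen resists pepsin. Tilapia collagen melts at roughly 30–35 °C in dilute acid, far above my 4 °C working temperature, and the phosphate dialysis inactivates the enzyme before anything is warmed. The chains should therefore keep their full helical length.

What pepsin does remove is the short, non-helical telopeptides. This takes only a few kDa from each chain, so any shift will be small. The telopeptides also carry the cross-links, so trimming them converts some β and γ material into single α chains. At equal protein loading, both preparations should show the type I pattern, with the pepsin batches richer in monomers.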